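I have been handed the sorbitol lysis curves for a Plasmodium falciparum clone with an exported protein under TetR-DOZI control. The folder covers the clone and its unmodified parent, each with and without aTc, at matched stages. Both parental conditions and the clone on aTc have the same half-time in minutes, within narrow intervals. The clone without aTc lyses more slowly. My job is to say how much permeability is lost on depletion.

Can I use the +aTc culture as my reference? That goes wrong when a tag, selection or incomplete rescue has already lowered transport, because a defect common to both arms cancels in their ratio, and good growth would not warn me. Here, though, the clone on aTc matches the parent in absolute half-time, so its baseline is normal. I will do the ordinary two-arm comparison. Permeability is proportional to the reciprocal of the half-time, so I will report the fraction lost as 1 − half-time(+aTc)/half-time(−aTc), with a confidence interval across independent cultures.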